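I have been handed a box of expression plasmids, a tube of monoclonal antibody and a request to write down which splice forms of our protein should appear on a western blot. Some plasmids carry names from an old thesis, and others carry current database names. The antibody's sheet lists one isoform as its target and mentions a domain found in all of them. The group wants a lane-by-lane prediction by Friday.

What was actually injected into the animal? I need that sequence from end to end before I predict anything. If I go by the listed isoform, I may expect too few bands, since other names could hide the same protein or part of the same tail. If I go by the domain, I may expect too many, since the immunogen could run past it.

So I will translate the inserts, match old names to new, and collapse duplicates. Then I will align each distinct protein with the immunogen and divide it wherever the set of proteins sharing it changes. A complete match gets "expected" in my table, and a partial match gets "possible".

To settle the possibles, I need each expressed with a tag that survives processing, plus an empty-vector lane. I will probe one membrane in two colors, using the monoclonal and an anti-tag from another species. A tag-only band means expressed but missed. Whichever segment all the positives have and all the negatives lack is my likely epitope, although confirming it would take a deletion or peptide competition.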